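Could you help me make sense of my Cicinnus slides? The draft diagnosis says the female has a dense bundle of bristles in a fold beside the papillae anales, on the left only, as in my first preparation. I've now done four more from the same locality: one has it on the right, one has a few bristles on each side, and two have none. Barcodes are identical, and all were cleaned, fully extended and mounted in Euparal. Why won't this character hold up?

My best bet is that the bristles aren't hers, and are deciduous male setae lodged in the fold during mating. That would explain left, right, both or neither within one population. The females without them could be unmated, or have lost them.

Preparation may add to the variation, because cleaning and full extension can empty a fold. It also supplies the main alternative, that she has paired tufts of her own which were stripped unevenly.

Look at the bristle bases and the fold at 400x, especially on the bare sides. Her own tufts should leave matching fields of sockets, while transferred bristles should lie loose against membrane without them. Then compare their length, colour and tips with setae on the genitalia of a male from that locality. A match, particularly with depleted tufts in some males, would be good evidence of transfer.

If the slides are unclear, examine undissected females before remounting anything. Photograph each dry and again after KOH, before brushing or extending, and keep whatever falls out.

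Either way, take the left-sided bundle out of the diagnosis. Mention the bristles in the remarks as present in three of five females, variable in position and possibly of male origin. They give you no reason to split the series, and the fold itself may still prove a useful character.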